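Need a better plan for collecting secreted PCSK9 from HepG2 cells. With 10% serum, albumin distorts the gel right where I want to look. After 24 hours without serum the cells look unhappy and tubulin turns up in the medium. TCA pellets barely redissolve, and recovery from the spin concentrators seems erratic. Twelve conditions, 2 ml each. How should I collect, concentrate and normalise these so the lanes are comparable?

Try a shorter collection in less medium, which may let you skip concentrating altogether. At 70 to 80% confluence, wash gently three times with warm PBS, then collect for 6 hours in Opti-MEM, using 1 ml per well if these are six-well plates. For longer treatments, treat in serum first and keep the compounds present during collection. Match timing exactly, because sterol depletion induces PCSK9.

Spin at 300 g for 5 minutes, then spin the supernatant at 10,000 g for 10 minutes, and add protease inhibitors. Pilot 4, 6 and 8 hours, blotting 30 µl neat, and choose the longest without tubulin in the medium.

If the signal is weak, precipitate 500 µl with 0.02% deoxycholate and 10% TCA on ice. Wash twice with cold acetone, dry only briefly and dissolve in 40 µl sample buffer at 70°C. Stubborn pellets are usually overdried or acidic, so add 1 M Tris base by the microlitre if the dye turns yellow.

Spike equal amounts of a blottable foreign protein, such as GST, into each sample beforehand to track recovery. Load in proportion to each well's total lysate protein, and blot the lysates too, to distinguish secretion from expression.

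If you only need amounts, a human PCSK9 ELISA is easier and tolerates serum. Include an unconditioned medium blank.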